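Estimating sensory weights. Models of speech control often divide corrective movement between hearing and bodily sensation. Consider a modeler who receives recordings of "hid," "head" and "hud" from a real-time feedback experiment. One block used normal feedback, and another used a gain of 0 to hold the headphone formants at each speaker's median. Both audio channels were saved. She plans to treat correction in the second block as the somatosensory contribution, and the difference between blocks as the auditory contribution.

This subtraction requires that the second block removed the auditory error. A formant shifter works with imperfect estimates and filters, however, and its errors can be substantial beside natural vowel deviations. About half the deviation may remain at gain 0. Any correction driven by that remainder would be wrongly credited to bodily sensation. Accurate performance at high gains offers no reassurance, because enlarged deviations swamp the same errors.

Establish the auditory input before fitting any weights.

1. Extract formants from both channels with an independent offline tracker. Logged targets cannot substitute for the headphone audio.
2. Average both signals over 40–60% of the vowel, and also over 5–30%, when feedback could still guide correction.
3. Express each formant as c = 1200 × log2(F / baseline median), taking offline medians for the same speaker, vowel and window. Compute D = sqrt(c1² + c2²) for every trial.
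4. Find each speaker's R = mean heard D / mean produced D.
5. Verify that normal feedback yields R near 1. Inspect the tracks, since measurement error and constant offsets can raise R under attenuation.
6. Report R for the whole sample, and apply an exclusion rule fixed beforehand, such as R of 1 or more under attenuation.
7. Examine production in stages of about 15 trials, because distance from the median may grow within a few dozen trials. Use 95% ellipse areas to separate spread from drift, as evidence for increased spread is weak.

Supply the model with the measured heard deviations. The simple subtraction is defensible only if these were negligible from early in the vowel. Otherwise, similar correction in both blocks does not establish an auditory weight of zero.

The rough figure of one half rests on limited mid-vowel evidence, and whether speakers can hear the residual is unsettled. For further data collection, pilot gain 0 and increase it only if R is clearly below the fraction wanted.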